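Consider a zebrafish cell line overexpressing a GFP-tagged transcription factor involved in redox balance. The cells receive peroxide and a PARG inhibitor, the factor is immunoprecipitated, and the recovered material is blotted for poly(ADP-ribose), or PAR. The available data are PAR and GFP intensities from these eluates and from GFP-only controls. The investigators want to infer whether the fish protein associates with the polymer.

The usual reading treats co-precipitated PAR as a measure of binding, but the signal also depends on how much PAR exists. In a simple equilibrium model, S = cBP/(K + P), where S is signal, c is a detection constant, B is recovered bait, P is free PAR concentration and K is the dissociation constant.

As P approaches zero, so does S, even for a real binder. Moreover, raising B can lower P. Excess CHD6 strongly reduces peroxide-induced PAR, probably through antioxidant defenses. Inhibiting PARG slows removal but cannot replace missing synthesis.

It follows that PAR supply must be checked first, since the fish factor's effect is unknown. Blot total lysates from fusion and GFP-only cells, with and without peroxide, keeping PARG inhibited. Similar induction supports the original design.

If induction collapses, fix the supply externally and measure the protein instead. Immobilize biotin-PAR on streptavidin-agarose, incubate with extract for two hours at 4°C, wash, and blot eluates for GFP. Association predicts capture on PAR beads but not biotin-only beads. GFP alone must remain unbound, and a known binder must be recovered. Bridging by another protein remains possible.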